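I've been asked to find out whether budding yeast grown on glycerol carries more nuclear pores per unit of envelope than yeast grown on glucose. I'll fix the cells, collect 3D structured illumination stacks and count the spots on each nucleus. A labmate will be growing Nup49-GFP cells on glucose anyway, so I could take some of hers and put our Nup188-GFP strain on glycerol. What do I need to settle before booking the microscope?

Above all, I need the same tagged strain in both media. In fixed fission yeast imaged this way, strains with different tagged nucleoporins give reproducibly different counts, for reasons that remain unsettled. That isn't established for budding yeast, but a similar offset here would look just like a response to carbon source.

So I'll split Nup49-GFP between glucose and glycerol in every experiment, match cell cycle stages and leave the detection settings alone. I'll divide each count by its nuclear surface area, then by that experiment's mean glucose density, and report the ratios across replicates. That's a workable summary, though it hasn't been shown to beat raw densities.

I should also expect to miss more pores where they're crowded, which taking ratios won't reliably fix. I'll therefore measure total nuclear fluorescence per surface area in the unreconstructed images. If counts drop while fluorescence holds, I won't claim pore loss.

Nup188-GFP can wait until I have an important result to repeat, with its own glucose control. This week I'm streaking Nup49-GFP for both media.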